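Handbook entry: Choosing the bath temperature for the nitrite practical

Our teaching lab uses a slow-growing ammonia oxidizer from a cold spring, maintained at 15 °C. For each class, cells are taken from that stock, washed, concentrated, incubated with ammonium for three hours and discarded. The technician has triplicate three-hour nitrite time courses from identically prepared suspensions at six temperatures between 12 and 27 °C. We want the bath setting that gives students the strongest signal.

A hasty result would be wrong if it presented the best bath setting as the strain's growth optimum. Cold-adapted ammonia oxidizers can flourish briefly in warmth and then decline over generations, so choosing a cultivation temperature takes at least three passages with stable rates. Here the cells are discarded after three hours, far less than one generation, and the measurements cover that whole period. A direct comparison is right.

1. Subtract starting nitrite from each reading, because carryover is not new activity.
2. Plot nitrite against time and fit the linear portion. Cell numbers barely change in three hours, so no logarithm is needed.
3. Compare mean slopes and total nitrite gains among temperatures. The gain is the signal that students will see, and the triplicates show whether differences exceed ordinary scatter.
4. Choose the temperature with the largest reproducible gain. Serial transfers would add nothing, since every class starts with fresh cells.
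5. Record the setting as the three-hour assay temperature, so that its purpose is clear to the next technician.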